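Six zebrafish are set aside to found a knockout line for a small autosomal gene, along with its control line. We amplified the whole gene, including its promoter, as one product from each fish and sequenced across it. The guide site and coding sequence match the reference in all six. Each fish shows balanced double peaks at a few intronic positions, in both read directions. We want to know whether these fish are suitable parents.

The answer follows from how a trace arises. Let A and B be the sequences on the two chromosomes. Let a and b equal 1 if the corresponding chromosome amplifies and 0 if it does not. The normalized signal is approximately

S = (aA + bB)/(a + b).

If both chromosomes amplify and are identical, S = A. If a deletion removes a primer site from the second chromosome, b = 0, and again S = A. A trace with only single peaks therefore cannot distinguish an intact animal from a deletion carrier, and copy number must be measured separately. If both chromosomes lack the site, there is no product.

Balanced double peaks require S = (A + B)/2, with A and B differing at those positions. In DNA from one fish, this means that a = b = 1.

All six fish show such peaks, within a product spanning the entire gene. Both copies have therefore been amplified and read, and a dosage assay would add nothing. Accept the six as parents, pair them, and inject their embryos as planned.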